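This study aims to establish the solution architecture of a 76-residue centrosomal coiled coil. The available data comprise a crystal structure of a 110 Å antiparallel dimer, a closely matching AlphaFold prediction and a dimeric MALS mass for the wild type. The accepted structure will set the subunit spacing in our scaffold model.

Acceptance will depend on measured dimensions, because paired hairpins share the extended dimer's mass, and crystallisation and prediction can favour the same incorrect packing. We will collect size-exclusion-coupled small-angle X-ray scattering from homogeneous wild-type dimer. Length will be the maximum dimension of P(r). Cross-sectional radius will come from fitting ln[qI(q)] = constant − q²Rc²/2 where linear, with qRc below 1.3. A length near 110 Å with Rc of 8–9 Å will support the crystal arrangement. Roughly half that length with Rc of 10–14 Å will prompt us to build and fit a folded-back, four-helix dimer.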